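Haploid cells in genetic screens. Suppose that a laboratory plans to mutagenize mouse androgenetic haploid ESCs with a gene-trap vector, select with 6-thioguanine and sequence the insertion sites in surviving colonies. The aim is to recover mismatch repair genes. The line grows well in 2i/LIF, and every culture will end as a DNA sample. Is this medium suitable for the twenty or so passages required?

It is suitable. Androgenetic haploid cells lose H19 and IG-DMR methylation in 2i, and more gradually in serum a2i/LIF, which matters when they must stand in for sperm. That purpose calls for deriving them in serum a2i/LIF and moving early to serum-free N2B27 with the same inhibitors and LIF. Here, no cell will enter an oocyte, and the readout is drug resistance from disrupted repair genes, which does not require paternal imprints. The laboratory should keep its 2i/LIF, sort for haploid cells before mutagenesis and run the screen as planned.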